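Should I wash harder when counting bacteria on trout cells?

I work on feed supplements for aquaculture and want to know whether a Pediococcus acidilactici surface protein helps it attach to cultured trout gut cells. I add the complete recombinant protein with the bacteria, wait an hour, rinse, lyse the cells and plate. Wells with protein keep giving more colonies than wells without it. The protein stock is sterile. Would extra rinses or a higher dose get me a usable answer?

Those extra colonies may be bacteria that your protein has fastened to the monolayer. If one part binds Pediococcus and another binds trout cells, it forms a bridge, and a true adhesin can increase counts many times over. A higher dose may just build more bridges, and rinsing won't reliably separate them from native attachment.

Check by staining for the protein's tag on bacteria and trout cells separately, using flow cytometry with antibody-only controls. If it binds both, make a shorter construct containing just the predicted ligand-binding domain. For a lipoprotein, try cutting away the N-terminal region. Accept the construct only when it still binds trout cells and gives background signal on bacteria.

Then put the short construct, the complete protein and an unrelated protein on one plate at 0.1–10 µg/ml, extending the range if needed to saturate the cells. Calculate percent inhibition as 100 × (1 − test/control), using colonies per trout cell.

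A decrease with the short construct beside an increase with the complete one supports bridging and a role in attachment. The increase alone cannot establish that role. How common bridging is across species is unknown, so let your staining decide.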